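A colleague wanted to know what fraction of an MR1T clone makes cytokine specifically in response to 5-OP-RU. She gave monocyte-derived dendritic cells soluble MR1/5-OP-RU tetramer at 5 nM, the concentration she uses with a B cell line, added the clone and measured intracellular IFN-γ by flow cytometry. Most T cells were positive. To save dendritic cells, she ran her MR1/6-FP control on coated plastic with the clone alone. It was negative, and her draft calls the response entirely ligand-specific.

The claim needs a control run under the same conditions as the test. Coated plastic asks whether the clone recognizes the complex directly. Dendritic cells take up soluble reagent and can load its cargo onto their own MR1, and in their presence high doses of MR1/6-FP can turn stimulatory. Reading the cytokine on a cytometer does not remove activation that occurred in the culture.

She should repeat the coculture with both tetramers in parallel dilutions from 0.005 pM to 5 nM. Each 6-FP sample should be judged against dendritic cells and T cells without reagent, and plotted on its own curve. That curve may lie flat and then climb at the last few doses. This pattern is documented for just one clone, so hers must be measured.

Her dose is also probably far too high, since dendritic cells need several hundredfold less tetramer than cell lines do. She should adopt one giving a clear, submaximal 5-OP-RU signal with 6-FP at baseline.

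If the control climbs, she can investigate by omitting dendritic cells and comparing anti-MR1 with isotype antibody across doses. A climb alone would not establish that 6-FP is an agonist.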